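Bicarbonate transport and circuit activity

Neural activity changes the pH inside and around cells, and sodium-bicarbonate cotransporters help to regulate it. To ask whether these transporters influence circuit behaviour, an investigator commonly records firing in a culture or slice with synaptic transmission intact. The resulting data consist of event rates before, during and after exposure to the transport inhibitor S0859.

These rates arise from both synaptic excitation and GABA-A signalling. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, so altered firing need not reflect transport. Because the evidence is limited to culture, test your own preparation. Evoke isoguvacine currents in tetrodotoxin at several voltages, with chloride and pH controlled, and compare current-voltage slopes before and during treatment. A fall beyond vehicle rundown indicates receptor inhibition. Attribute the firing change to transporters only when an independent manipulation, such as knockdown, reproduces it with GABA-A conductance intact.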